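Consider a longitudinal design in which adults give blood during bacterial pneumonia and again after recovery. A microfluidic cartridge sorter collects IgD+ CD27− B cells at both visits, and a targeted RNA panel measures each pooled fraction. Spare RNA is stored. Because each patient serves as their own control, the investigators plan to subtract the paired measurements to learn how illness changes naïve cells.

A sorter selects staining patterns, so its output can include memory cells. Let their fraction be f, with expression M per memory cell and N per naïve cell. Assuming similar RNA content, the measured signal is

Y = (1 − f)N + fM.

If neither cell type changes between visits, subtraction still leaves

ΔY = (M − N)Δf.

Pairing therefore cannot cancel contamination that changes with illness. Nor can the sorting markers estimate f, because the contaminants already passed them.

Memory cells usually carry mutated receptors, which provides an independent measure. Sequence receptors from both visits, record isotypes and count mutations per sequence. Approximate f by the share that are switched or substantially mutated, since one or two mutations are inconclusive. If f shifts, include it in a sensitivity analysis or confirm the change in single cells.

Measure f locally, because the evidence is mixed. It can approach a third with computational CITE-seq gating, yet appears far smaller after fluorescence sorting, for unknown reasons. Reserve additional CD20, CD21 and CD24 gates for demonstrated contamination. They are only computationally tested, cost cells and need not eliminate Δf.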